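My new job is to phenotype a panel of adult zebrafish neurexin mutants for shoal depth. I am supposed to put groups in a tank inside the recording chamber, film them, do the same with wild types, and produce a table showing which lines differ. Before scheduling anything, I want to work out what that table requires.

Every recording in this plan is made inside an enclosure, and for neurexin mutants that can decide the answer. Shoals of nrxn2 mutants that hug the bottom in an open room do so less, or stop altogether, when enclosed. Shoals of nrxn1 mutants can look ordinary in the open and crowd the surface in a chamber. Wild types show no evident change, so my controls would look reassuring throughout. Although nrxn3 shoals look normal either way, I can't assume the same of an unfamiliar line, and our chamber may not act just like another design.

Above all, then, I need every line and its wild types both exposed and enclosed, in the same tank filled to the same depth.

For exposure I'll put the transparent tank, uncovered, in the middle of the room under roughly 400 lux of ceiling light, with a light panel 40 cm behind it for contrast. For enclosure I'll use the covered chamber with black panels and steady overhead light.

I'll start with four shoals of ten per genotype per setting. Fresh shoals will keep familiarity with the tank out of the comparison. Where fish are scarce, I'll reuse shoals and counterbalance the order.

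Each shoal gets five minutes to acclimatise and ten minutes of side-view filming. I'll score occupancy of the top, middle and bottom thirds, since "off the bottom" lumps midwater fish together with surface-dwellers.

The shoal is my replicate. For each zone I'll subtract wild-type from mutant occupancy within each setting, then estimate how much that gap changes between settings, with confidence intervals throughout. A line counts as normal only if both settings exclude a difference large enough to matter, which I'll define beforehand. Later work on a line can use one setting once a meaningful change in its gap is excluded.

The single-fish novel tank test is no shortcut, as it catches nrxn2 bottom-dwelling but misses surface-dwelling in some nrxn1 lines. I'll schedule both settings and give the table a column for each.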